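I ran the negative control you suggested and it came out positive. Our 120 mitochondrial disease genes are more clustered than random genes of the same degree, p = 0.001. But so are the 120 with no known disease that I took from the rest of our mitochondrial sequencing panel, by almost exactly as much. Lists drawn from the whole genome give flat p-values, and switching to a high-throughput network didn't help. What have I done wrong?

Probably nothing. Your control has worked, and it shows that the clustering comes from being mitochondrial. These proteins share a compartment and large complexes, such as the respiratory chain and mitoribosome, so they interact more than random genes of the same degree. The flat genome-wide p-values suggest the code is sound, and persistence in a high-throughput network argues against literature bias.

Change the background to ask whether disease genes cluster more than other mitochondrial genes. Pool the disease and non-disease genes from the whole panel, then shuffle the disease labels 10,000 times within about five degree bins, keeping the network and statistic fixed. The panel is the best pool because it shares your selection process. If it leaves few controls per bin, use MitoCarta, which has about 1,100 genes.

Report observed versus expected edge counts alongside the p-value. If you used 1,000 draws, 0.001 is simply the floor and cannot distinguish the lists. Should an excess remain, repeat with each major complex left out, since complex I alone could drive it.

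Given how similar your lists look, expect little or no difference. The defensible conclusion would then be that these disease genes are clustered, but not detectably more than other mitochondrial genes. Mention that some controls may be undiscovered disease genes, which would shrink a real difference.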